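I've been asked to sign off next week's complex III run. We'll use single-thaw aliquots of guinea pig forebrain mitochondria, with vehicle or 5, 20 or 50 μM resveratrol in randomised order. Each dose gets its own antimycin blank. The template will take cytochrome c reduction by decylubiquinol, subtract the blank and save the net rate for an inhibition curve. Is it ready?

Decay of the quinol over the day would be most people's concern, but random order keeps it from masquerading as a dose effect. I'm less comfortable about saving only a remainder when the treatment might alter the quantity being taken away. A blank can have all the right ingredients and still mislead, if a reaction competing for substrate runs at a different pace once the enzyme is stopped.

Resveratrol's redox activity probably allows just such a reaction. Around 50 μM it can raise the insensitive rate while the total holds, and our template would draw that as a convincing inhibition curve. The low dose may escape, but there's too little evidence to trust a threshold.

So it isn't ready until the template keeps both initial rates. I'll have it plot total, insensitive and net rates against dose on a common absolute scale, and calculate changes from each preparation's vehicle with confidence intervals. The net change equals the change in total minus the change in blank, so I can see how much each contributes. I'll treat a declining total with a stable blank as support for inhibition. If a growing blank explains the loss, I'll report exactly that, run enzyme-free controls, and leave the question of inhibition open until we've measured oxygen consumption.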